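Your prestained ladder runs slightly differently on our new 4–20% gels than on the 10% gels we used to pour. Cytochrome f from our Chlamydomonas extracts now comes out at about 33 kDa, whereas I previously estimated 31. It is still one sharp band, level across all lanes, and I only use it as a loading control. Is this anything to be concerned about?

No, this is nothing to worry about. The dyes on prestained markers affect their migration differently in different gel and buffer systems, and a gradient also changes the spacing between bands. A shift of 2 kDa is well within the accuracy of the method, and one sharp band, level across all lanes, is just what you want from cytochrome f.

Carry on using it as your loading control, and note the gel type alongside the apparent size. If the new gels use a different buffer, such as Bis-Tris with MOPS, use the ladder sizes listed for that system. Transfer efficiency can also change with the gel, so check that your usual exposure does not saturate the band.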